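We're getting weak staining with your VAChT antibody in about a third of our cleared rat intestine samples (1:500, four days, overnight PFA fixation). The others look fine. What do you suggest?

Variable fixation is the likeliest cause, since overfixation can mask the epitope. Compare optical cross sections of good and weak samples:

1. If staining is weak throughout, standardize fixation, trying fresh 4% PFA for 4 to 6 hours at 4°C.
2. If the surface is bright but the center is dim, suspect poor penetration or antibody depletion. Use smaller, opened pieces at 1:250 for seven days with rocking, refreshing the antibody halfway.
3. If the tissue is cloudy or every channel is dim, repeat the clearing with fresh reagents.

Test changes on adjacent pieces from one animal, alongside your current protocol. For tissue that's already fixed, try citrate retrieval (pH 6, 80°C, 30 minutes) on an offcut. If the weak samples share an aliquot or lot, try a fresh one. If only the myenteric signal is missing, check a 3D autofluorescence surface for peeled outer muscle, which can take that plexus with it unnoticed.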